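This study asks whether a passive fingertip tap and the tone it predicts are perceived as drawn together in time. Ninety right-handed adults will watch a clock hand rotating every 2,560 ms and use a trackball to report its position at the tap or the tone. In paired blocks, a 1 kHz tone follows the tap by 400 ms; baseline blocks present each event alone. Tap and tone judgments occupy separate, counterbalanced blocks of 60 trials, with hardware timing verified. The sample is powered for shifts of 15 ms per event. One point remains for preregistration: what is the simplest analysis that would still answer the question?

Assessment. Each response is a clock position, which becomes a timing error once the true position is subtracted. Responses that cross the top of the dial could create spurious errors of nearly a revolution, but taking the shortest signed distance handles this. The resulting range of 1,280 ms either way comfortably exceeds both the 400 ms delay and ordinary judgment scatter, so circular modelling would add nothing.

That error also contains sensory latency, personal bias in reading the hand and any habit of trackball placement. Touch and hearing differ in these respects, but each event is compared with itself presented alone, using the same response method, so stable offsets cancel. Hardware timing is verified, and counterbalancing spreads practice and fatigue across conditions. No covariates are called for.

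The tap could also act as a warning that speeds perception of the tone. That would still be a change in perception. The more serious question is whether the means could converge with no such change at all. Paired blocks offer two clock positions to remember, whereas baselines offer one, so only in paired blocks can someone report the wrong event. Each slip places a tap report about 400 ms late or a tone report about 400 ms early. Slips on 4% of trials would move each mean inward by 16 ms, the size of effect being sought. Separate judgment blocks cannot guarantee against two or three lapses in 60 trials.

The two accounts predict different distributions, since slips leave most reports at baseline and put a few around the other event. Trimming is unsafe, because it could miss slips and remove real but intermittent attraction.

The preregistration should therefore keep those trials and fit each person's reports with a no-change model, a wrong-event mixture and a causal-inference model of perceptual attraction, all anchored to that person's baseline means and variances. It should compare them by AIC, after confirming by simulation that this design can separate them, and report group results with and without people best fitted by the mixture. Means alone would show only that reports shifted.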